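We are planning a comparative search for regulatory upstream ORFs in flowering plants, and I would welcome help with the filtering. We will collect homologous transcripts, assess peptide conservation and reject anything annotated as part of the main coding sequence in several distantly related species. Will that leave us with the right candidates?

Your rejection rule counts fused records without counting separate ones. One known regulatory family looks fused in about a quarter of homologous transcript records, across distant species, so you could reject real regulators.

For each candidate, gather at least ten homologous transcripts and divide the number matching inside the main ORF, in any frame, by the total. A cutoff of 0.3 is serviceable, though not established as the best. Keep conserved candidates below it. Since suspected fragments can score similarly, leave widely fused or borderline cases unresolved.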